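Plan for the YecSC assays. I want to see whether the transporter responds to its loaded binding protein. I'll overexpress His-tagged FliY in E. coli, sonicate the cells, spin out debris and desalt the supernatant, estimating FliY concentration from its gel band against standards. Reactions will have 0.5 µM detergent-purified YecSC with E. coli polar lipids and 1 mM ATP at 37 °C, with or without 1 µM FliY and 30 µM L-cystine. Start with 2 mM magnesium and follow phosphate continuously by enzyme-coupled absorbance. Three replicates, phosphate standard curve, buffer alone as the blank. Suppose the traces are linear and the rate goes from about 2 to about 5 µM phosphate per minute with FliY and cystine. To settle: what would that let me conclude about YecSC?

Let's list what goes into the stimulated tube. Our FliY has a His tag, but we never use it: we sonicate, spin and desalt. Desalting removes small molecules, including phosphate, and keeps the proteins. So adding FliY also adds E. coli extract, with chaperones, phosphatases and probably small membrane vesicles carrying ATP synthase. The coupled assay counts phosphate from all of them.

Could that be enough? At 1 µM, FliY is roughly 0.03 mg/mL. If it makes up 10 to 30% of the extract's protein, we bring in roughly 0.07 to 0.3 mg/mL of host protein. Our extra 3 µM per minute is 3 nmol per minute per mL, so that protein needs an activity of only about 10 to 40 nmol per minute per mg. That is quite ordinary for crude extract given magnesium and ATP at 37 °C. The contaminants could supply the entire increase.

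Nothing in the plan separates them from YecSC. The buffer blank contains no extract, and contaminating enzymes give linear, reproducible traces too. Real stimulation is plausible, since loaded binding proteins commonly activate their importers, but we would see the same traces without it.

So we can conclude only that adding the extract and cystine raises total phosphate release. We cannot claim 2.5-fold stimulation of YecSC. We should purify FliY on nickel resin, ideally followed by size exclusion, and measure FliY with cystine, lipids, detergent and ATP but no transporter. Then we compare YecSC alone, with cystine, with FliY and with both, subtracting the matching transporter-free rates and remembering that FliY can co-purify with ligand. An increase that survives this, and disappears with an ATPase-dead YecC variant, would show that the transporter responds to its binding protein.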